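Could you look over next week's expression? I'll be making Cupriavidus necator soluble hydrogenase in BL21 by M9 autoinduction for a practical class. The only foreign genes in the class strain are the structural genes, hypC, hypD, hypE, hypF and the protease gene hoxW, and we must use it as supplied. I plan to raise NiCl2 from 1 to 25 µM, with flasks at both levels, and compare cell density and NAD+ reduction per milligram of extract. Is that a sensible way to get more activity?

Yes, it is. Extra nickel is wasted on this enzyme, or costs activity, when the strain also makes the C. necator nickel insertion proteins HypA and HypB. In that case 1 µM suffices in M9 autoinduction, and the loss at higher doses is substantial if the permease HoxN1 is present too.

Your gene list contains neither hypA nor hypB, and no hoxN1. In a strain lacking all three, higher nickel does help. It restores activity only partly, so plan the class around a weaker extract than a fully equipped strain would give.

Grow your two sets side by side at 22–25°C and harvest 36–40 hours after inoculation, noting the optical density. Break the cells under argon with 50 mM succinate to keep the enzyme stable. Then follow H2-dependent NAD+ reduction anaerobically, with 5 µM NADH to eliminate the lag.

Nickel responses vary from lab to lab, and the comparison you already have planned will show how much you gain. Go ahead and raise the nickel.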